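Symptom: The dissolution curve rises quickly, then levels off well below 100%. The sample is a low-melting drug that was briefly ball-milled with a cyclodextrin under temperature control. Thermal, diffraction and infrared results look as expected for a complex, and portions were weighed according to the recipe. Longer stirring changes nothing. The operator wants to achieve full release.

Everything present may already have dissolved. Milling impacts can degrade a sensitive compound despite cooling, while leaving all three solid-state tests looking convincing. Before adjusting the medium, determine intact drug in replicate powder extracts by HPLC, with unmilled ingredients as a control. Recalculate release as dissolved drug divided by the product of powder mass and assayed drug fraction. A value near 100% means that low content explains the plateau. If neither incomplete extraction nor jar deposits explain a large shortfall, evaluate spray-drying or freeze-drying, and verify their content in the same way.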